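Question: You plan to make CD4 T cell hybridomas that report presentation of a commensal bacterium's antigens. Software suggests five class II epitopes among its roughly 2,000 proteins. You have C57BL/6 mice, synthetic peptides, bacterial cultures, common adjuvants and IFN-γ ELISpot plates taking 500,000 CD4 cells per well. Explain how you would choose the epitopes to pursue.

Model answer: The task involves finding a few specificities among very many, in a sample of fixed size. Anything sufficiently rare will then read as negative. Immunizing with the bacterium would probably disperse the response over numerous epitopes, and a candidate recognised by one cell in 100,000 would give only five spots. Strongly dominant epitopes might survive, but others that are naturally presented could be discarded.

I would therefore expand the cells by peptide immunization and test processing by recall with whole killed bacteria. Five groups would each receive 100 µg of one peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and a sixth would receive adjuvant alone. On day 12, I would culture CD4 cells and irradiated splenocytes with peptide, titrated bacteria or no antigen. Peptide wells show that priming worked, while bacterial wells show that the epitope can be generated from the organism. I would pursue candidates exceeding the sixth group on both, after subtracting background.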